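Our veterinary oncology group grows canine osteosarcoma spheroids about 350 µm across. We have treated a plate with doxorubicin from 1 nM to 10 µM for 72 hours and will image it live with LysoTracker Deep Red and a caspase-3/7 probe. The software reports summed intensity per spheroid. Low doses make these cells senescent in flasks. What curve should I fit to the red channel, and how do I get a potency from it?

The usual choice would be a bell-shaped curve, rising with senescence and collapsing with death, but that overlooks how much tissue is being summed. Deep Red collects in a spheroid's living outer layers. Arrested spheroids may be slightly brighter per pixel, yet they end up smaller than controls, so their total falls even before cells die.

Treat the channel as a viability readout. Image all wells after the same staining time, divide each total by the vehicle average, and fit a descending sigmoid. If there are two downward steps, give each its own EC50, halfway between its upper and lower plateaus. The decline may come at doses severalfold below those that activate caspase.

Then inspect the images. Small, intact spheroids with preserved mean intensity and little caspase signal suggest arrest, while dim, caspase-positive ones suggest killing.

Support for this reading comes from a few drugs in human prostate cancer spheroids, so finish by measuring ATP in the same wells. EC50 values within about twofold would support using it for your canine cells.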